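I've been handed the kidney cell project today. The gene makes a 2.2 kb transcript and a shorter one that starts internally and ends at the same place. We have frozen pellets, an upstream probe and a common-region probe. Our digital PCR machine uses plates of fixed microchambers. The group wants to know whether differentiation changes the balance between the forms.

I should make cDNA in a tube with SuperScript IV and a lone gene-specific primer just beyond the common amplicon, then count chambers containing both signals. A chamber, like a droplet, reveals linkage only if the regions arrive together. Our usual hexamers would scatter one transcript over several cDNAs, whereas single priming can carry nearly 3 kb.

Would one-step be easier? I'd pick it for two ends of a purified synthetic RNA, where Poisson-corrected linkage can get near electrophoresis even at 9 kb. Still, both approaches can report pieces where the RNA was whole. Labs disagree for reasons nobody has identified, and I'm borrowing a droplet recipe. So I need full-length DNA to test detection, followed by RNA of known integrity to test copying.

I'll extract cold and gently, then load so that under 20% of chambers are positive. If f is the fraction of all chambers with both signals, −ln(1 − f) approximates long molecules per chamber. Common-only chambers represent candidate short forms, whose counts should survive a knockdown of the long transcript.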